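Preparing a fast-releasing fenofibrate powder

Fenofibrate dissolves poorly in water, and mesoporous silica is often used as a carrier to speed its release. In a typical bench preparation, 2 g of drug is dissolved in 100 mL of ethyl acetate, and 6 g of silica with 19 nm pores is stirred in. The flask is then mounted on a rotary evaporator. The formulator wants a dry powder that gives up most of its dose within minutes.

Remove the solvent at its atmospheric boiling point, 77 °C, with the apparatus vented. After all visible liquid has disappeared, apply a vacuum below 10 mbar for 30 minutes. The familiar setting of 40 °C under vacuum tends to leave some crystals and can cost roughly twenty percentage points of release. Hot solvent is thought to keep the drug dissolved as it moves into the pores. Because support comes from only one silica, confirm the gain by non-sink dissolution. Whenever release disappoints, correct the evaporation temperature before changing solvent or using less drug.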